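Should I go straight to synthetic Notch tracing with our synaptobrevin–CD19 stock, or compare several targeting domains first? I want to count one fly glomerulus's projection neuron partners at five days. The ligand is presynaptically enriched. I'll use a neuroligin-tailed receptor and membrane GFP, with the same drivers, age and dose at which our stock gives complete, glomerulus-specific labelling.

**Best answer:** Trusting a construct because it localises well would be risky, since a preliminary sign can hide a later failure. Bacillus spores can keep a plasmid's resistance marker, for instance, without displaying its fluorescent protein.

Here the equivalent is neurexin-targeted ligand, which can look synaptic yet label other glomeruli's neurons, probably via nonsynaptic contacts. Outcomes vary by lab, so an untested setup needs checking against known non-partners.

That trap requires staining to be your only evidence, though. You have synaptobrevin, one of the fusions that can trace selectively, under the very conditions where its labelling is specific. Go straight to tracing with your stock and routine controls, and count the cells.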